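Play the same sounds to a person in a scanner and to an artificial neural network, and you can ask which network layer best resembles a patch of auditory cortex. New listeners give much the same answer. A different scoring method often doesn't, because one method reweights the network's features while the other takes them as they come.

The general difficulty is that a result can be extremely steady while something influential is being held still. Its error bars then promise too much, especially for fine classifications. An aquarium offers a chance to spot this in advance.

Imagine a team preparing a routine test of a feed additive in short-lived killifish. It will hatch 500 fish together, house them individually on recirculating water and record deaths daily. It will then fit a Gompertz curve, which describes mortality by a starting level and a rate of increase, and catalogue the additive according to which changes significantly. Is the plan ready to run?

Here the hatch is what stays still, as the scoring method did in the scanner study. Adding fish would tighten the intervals without revealing how another hatch behaves, so the catalogue could record an accident of this cohort as slower aging. The remedy differs from the imaging one, since reanalysis cannot supply a new population.

In mice, how a benefit divides between starting level and slope can change sharply between cohorts, even when the division is highly significant and the overall reduction in risk repeats. Killifish may behave likewise, and the team should check. It should add an independently bred hatch with its own controls, report survival curves and hazard ratios first, and fit each hatch separately. The additive earns a label only if both show changes of similar direction and size.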